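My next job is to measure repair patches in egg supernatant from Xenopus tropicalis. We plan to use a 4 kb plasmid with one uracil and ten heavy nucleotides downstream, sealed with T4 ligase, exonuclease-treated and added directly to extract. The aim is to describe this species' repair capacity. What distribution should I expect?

Every molecule will enter the assay in one shape, chosen for me by the construction method. If enzymes respond to that shape, I will see only part of their repertoire and have no sign that anything is missing.

These circles will be relaxed. In standard Xenopus egg supernatant, that means mostly 2-nt patches, probably because topology influences protein assembly before incision. I suspect the same here, so I could understate this frog's capacity. It is only a suspicion, since the effect is modest in human extract.

Relaxed DNA can conceal long patches: supercoiling takes them from almost none to about two-thirds in the standard extract. I will give half my plasmid gyrase and ATP for three hours at 37°C, mock-treat half, repurify both and check them on a chloroquine gel. If topology matters here, a paired assay should show longer patches in the supercoiled half.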